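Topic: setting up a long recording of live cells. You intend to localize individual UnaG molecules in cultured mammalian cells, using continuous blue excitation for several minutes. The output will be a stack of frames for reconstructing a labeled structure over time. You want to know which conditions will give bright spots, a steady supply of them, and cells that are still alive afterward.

What to change: Replace aerated medium, which shortens UnaG's bright state, with an oxygen-scavenging one containing bilirubin. The recipe is 560 µg/mL glucose oxidase, 400 µg/mL catalase, 2% w/v glucose, 300–1000 nM bilirubin and 75 mM HEPES, pH 8, in high-glucose DMEM without phenol red. Excite at 488 nm and around 300 W/cm².

If spots are dim: Confirm that the enzymes went in. Glucose oxidase slows switching off about fivefold in isolated protein and raises brightness in fixed cells. How much live samples gain is uncertain. Thiol, iodide and ascorbate will not lengthen the bright state.

If spots are scarce: Check the bilirubin. Fresh ligand restores fluorescence, so there is no need to let air in.

If cells stop moving: Sustained light at this intensity does that to unprotected Cos7 cells. With the additives, they survive upward of 3 hours after a dose of up to 15 minutes. Other lines may differ, so compare movement, shape and viability with unexposed cells in both media.

Keep the scavenger unless your process requires oxygen or your cells tolerate it badly.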